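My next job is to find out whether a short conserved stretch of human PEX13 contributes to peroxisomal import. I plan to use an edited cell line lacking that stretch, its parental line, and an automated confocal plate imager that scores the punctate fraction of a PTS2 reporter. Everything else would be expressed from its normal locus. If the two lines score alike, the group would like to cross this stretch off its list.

I need to lower PEX7 about tenfold in both lines and compare them again before anything gets crossed off. An imager can score puncta precisely and still miss a defect that abundant carrier conceals.

That happens in oleate-induced budding yeast. Removing the Pex13 KPWE motif leaves PTS2 import looking normal, yet at roughly a tenth of the usual Pex7 the mutant is badly impaired and wild type is fine. Whether human cells behave this way is unsettled, so tenfold is my starting point, and the parental line is my check. If it loses import too, I will ease the knockdown.

Each plate therefore needs both lines at both carrier levels, along with a PTS1 reporter. I will blot matching wells, because deeper depletion in the edited line could mimic a defect. At native expression, I will also compare membrane-pellet PEX7 with total PEX7 to look for accumulation.

If the edited line alone loses PTS2 import at matched low PEX7, and PTS1 import holds, I will keep the stretch on our list as required when carrier is limiting.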